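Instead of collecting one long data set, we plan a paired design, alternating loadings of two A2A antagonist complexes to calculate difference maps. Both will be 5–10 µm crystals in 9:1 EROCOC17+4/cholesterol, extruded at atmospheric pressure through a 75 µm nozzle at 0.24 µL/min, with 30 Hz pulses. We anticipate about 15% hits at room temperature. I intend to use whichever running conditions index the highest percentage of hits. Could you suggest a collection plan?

A quick ranking by percentage of hits indexed would favor a 20 °C injector and could cost you nearly half your indexed patterns. With these crystals and settings, 4 °C lowers that percentage but produces so many more hits that the indexed total almost doubles.

Insulate the injector and let every loading settle at 4 °C, keeping the helium sheath at room temperature. Use the same temperature for both complexes so that it doesn't confound your maps. Uneven flow under the beam is expected. If sharp lipid rings develop, move the paired collection back to 20 °C.

Don't halve the time for each complex on seeing the pattern count. You should get only around a third more reflection measurements, with no extension of resolution. The cold stream is broader and detaches less often, and the division of the gain between those two effects remains open. Lumps may also take repeated shots, so screen out consecutive patterns with the same orientation.

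Collect both complexes at 4 °C, and give any spare time to the one with weaker merging statistics.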